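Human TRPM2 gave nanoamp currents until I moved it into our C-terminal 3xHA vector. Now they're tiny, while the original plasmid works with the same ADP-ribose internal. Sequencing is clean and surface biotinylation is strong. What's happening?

The triple HA tag is most likely interfering with gating. Human TRPM2 ends in the NUDT9H domain, which binds ADP-ribose and makes contacts needed for opening, and three HA copies probably disturb it. The channel can therefore reach the surface yet barely open. Your working original plasmid clears the internal solution, and strong biotinylation argues against a trafficking defect.

I would shorten the tag by putting a stop codon immediately after the first HA repeat. One copy is much better tolerated and should largely restore your currents. It may not fully match wild type, so compare current density with the original at 0.2 and 0.6 mM ADP-ribose and matched pipette calcium. Check that you can still detect it after biotinylation, and load more protein if it's faint. In parallel, put a stop codon directly after the last TRPM2 residue in the current vector. If that restores nanoamp currents, you have separated the effect of the extension from anything else about the backbone.

If one copy falls short, move the tag to the N terminus, using a single HA or FLAG with a short flexible linker, and restore the native stop codon. N-terminally tagged TRPM2 can be functional, but validate yours against the original.

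While those are being made, compare the two existing plasmids on the same day with 0.5 to 1 mM ADP-ribose and about 1 µM free calcium in the pipette, keeping 2 mM calcium outside. Allow several minutes after break-in. Expect the 3xHA currents to stay small, consistent with a severe gating defect. Substantial recovery would suggest reduced agonist sensitivity. Check that any small current loses its inward component in NMDG, since TRPM2's linear current is easily confused with leak. Even if stronger stimulation rescues it, I wouldn't use this construct as wild type.

If removing the whole tag does not rescue it, compare surface levels from both plasmids with a TRPM2 antibody, because 3xHA can make modest expression look strong. Include an intracellular control to exclude biotin entering damaged cells. Lower expression would be a reason to return to the original backbone and add the single tag there.

If you only need to identify cells for patching, untagged TRPM2 with cotransfected GFP will get you recording straight away.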